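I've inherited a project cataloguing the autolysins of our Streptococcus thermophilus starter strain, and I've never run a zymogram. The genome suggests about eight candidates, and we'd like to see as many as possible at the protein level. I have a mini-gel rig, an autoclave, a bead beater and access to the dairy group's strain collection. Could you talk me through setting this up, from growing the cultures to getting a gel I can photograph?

Start with SDS extracts on gels containing your own strain, with a parallel Micrococcus luteus gel to widen coverage. Expect fewer than eight bands, since some enzymes won't refold, be expressed or cut enough to clear normal walls.

For substrate, grow 500 ml in M17 with 1% lactose at 42°C to an OD600 near 0.3, as exponential walls can be easier to digest. Wash in water, autoclave for 15 minutes, wash again and freeze in aliquots. Cast 10 to 12% SDS gels with about 0.2% dry weight of cells in the resolving layer, enough to look hazy.

For samples, harvest 10 ml each of exponential and early stationary cultures. Wash, bead beat cold in 200 µl buffer, add Laemmli buffer without removing the wall debris, heat at 95°C for three minutes and spin. Load 10 to 20 µl beside a prestained ladder and 1 µg lysozyme, which shows best on Micrococcus. Include concentrated culture supernatant for secreted enzymes.

After running, wash twice in water for 15 minutes, then rock overnight at 37°C in 50 mM MES, pH 6, with 1% Triton X-100. Stain with 0.1% methylene blue in 0.01% KOH, destain in water and photograph on a light box.

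If bands are sparse, try pH 5 and 7.5, added calcium or magnesium, or 48 to 72 hours of incubation. Compare untreated cells with cells stripped of wall polymers using trichloroacetic acid, which helps some enzymes and stops others. A less cross-linked mutant of your own strain, if obtainable, may reveal weak enzymes. That's uncertain in S. thermophilus, so run it beside the parental gel. One enzyme can give several bands, so use mass spectrometry to assign candidates and find those the gels miss.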